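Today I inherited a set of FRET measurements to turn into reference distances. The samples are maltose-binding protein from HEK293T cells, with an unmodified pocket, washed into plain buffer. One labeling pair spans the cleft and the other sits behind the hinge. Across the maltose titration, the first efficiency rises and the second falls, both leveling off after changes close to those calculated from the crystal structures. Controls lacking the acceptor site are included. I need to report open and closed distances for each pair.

My first thought is whether the buffer sample is really open. This protein can come out of these cells shut, apparently on a host ligand that washing fails to remove. In that case, both pairs would read closed from the start and ignore maltose, and I would want W340A with 10 mM sugar.

These titrations settle the question. The pairs move in opposite directions, saturate and cover the predicted range. Protein that was already closed could not do that, so I will keep the constructs and assign buffer to open and the plateau to closed.

For each condition, I will take the ratio of donor fluorescence with acceptor to that without, divide it by the same ratio for the control, and subtract the result from one to get E. Then r = R₀(1/E − 1)^(1/6) gives the four distances to compare with the crystal β-carbon separations. Any slight compression of the changes could reflect distance heterogeneity, which I can handle by Gaussian averaging. Nothing here calls for a new preparation.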